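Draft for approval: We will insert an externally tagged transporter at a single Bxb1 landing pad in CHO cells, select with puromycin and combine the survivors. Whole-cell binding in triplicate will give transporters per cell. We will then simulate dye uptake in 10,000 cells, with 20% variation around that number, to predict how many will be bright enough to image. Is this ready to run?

Comments: The draft assigns a spread that none of its measurements supplies. Passing a survival test says little about how alike the survivors are in another trait, and averaging conceals their differences. Here puromycin is the test and binding gives the average. Should some survivors lack transporter, the simulation could promise too many usable cells while understating uptake in the expressers.

Single-site integration and resistance are insufficient grounds for assuming uniformity. Flp-In receptor pools can include both undetectable and very high expressers. The evidence is limited and the cause unknown, so for your transporter this is a suspicion to check. Add these steps.

1. Until the shape is measured, run the narrow case alongside negative fractions of 0, 0.25 and 0.5, with expresser coefficients of variation from 0.35 to 1.5. Label these as stress tests.
2. Preserve the binding result by dividing it by the positive fraction to obtain the expressers' mean.
3. If the prediction changes, stain the compartment your ligand reaches and run flow cytometry against parental CHO cells.
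4. Replace the assumed 20% with resampled, background-corrected intensities scaled to the measured mean.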